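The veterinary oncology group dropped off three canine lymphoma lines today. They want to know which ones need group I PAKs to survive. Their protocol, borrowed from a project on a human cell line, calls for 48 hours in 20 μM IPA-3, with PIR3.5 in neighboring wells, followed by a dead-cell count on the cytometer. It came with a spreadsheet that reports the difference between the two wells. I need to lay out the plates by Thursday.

What stands out is that PIR3.5 earned its place as a control in someone else's cells. It spares PAK, yet in certain lines it is much deadlier than IPA-3. The spreadsheet could then turn real killing into a negative number. The evidence is narrow and comes from human leukemic cells, so I must test each dog line myself.

My first plates will carry vehicle and both compounds at 5, 10 and 20 μM, at one density for the full 48 hours. Where PIR3.5 resembles vehicle, I keep it. Where it kills substantially, I report that and drop the subtraction, drawing no conclusion about how IPA-3 works.

A surviving line might also just accumulate less drug. I will read unstained cells after one hour, exciting at 405 nm and collecting at 450 nm, and divide the gain in mean fluorescence over untreated cells by diameter cubed.

I will call a line PAK-dependent only if an unrelated inhibitor or depletion lowers phospho-PAK comparably and reproduces the death.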